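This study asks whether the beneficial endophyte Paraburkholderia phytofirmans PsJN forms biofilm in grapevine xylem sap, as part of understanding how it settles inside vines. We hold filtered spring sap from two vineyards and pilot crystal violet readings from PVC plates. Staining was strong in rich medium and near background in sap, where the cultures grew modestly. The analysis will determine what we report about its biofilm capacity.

The natural first move is to compensate for modest growth with more cells or longer incubation. That treats growth as the only limitation and risks a false negative, because PVC lacks the cellulose of a vessel wall. Our primary comparison will therefore be coated against bare glass in sap.

Glass will receive carboxymethyl cellulose–dopamine at 0, 5, 10 or 20 mg/mL, with 20 µL of 1 M NaOH per mL, overnight at 37°C. After three rinses, Calcofluor White will confirm deposition. Each surface will be run with sap and rich medium, starting at OD600 0.1 for 24 hours at 28°C, with growth measurements and cell-free blanks throughout.

The outcome will be crystal violet-stained area divided by total area, averaged over at least ten fields for each independent culture and condition. A gain beyond the matched blanks, with similar growth, will indicate that the surface limited attachment.

A severalfold gain is plausible but untested for PsJN. We will not extend the result to coated PVC or credit cellulose specifically, since dopamine and wettability also change.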